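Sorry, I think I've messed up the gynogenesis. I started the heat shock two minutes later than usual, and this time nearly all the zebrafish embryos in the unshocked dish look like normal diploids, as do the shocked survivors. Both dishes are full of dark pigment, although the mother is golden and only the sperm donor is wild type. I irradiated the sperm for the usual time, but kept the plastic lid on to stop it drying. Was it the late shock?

No, it was almost certainly the lid. Ordinary dish plastic blocks 254 nm UV, so the sperm kept its genome and fertilized the eggs normally. The unshocked dish tells you this, because it never saw the heat and should contain golden haploids with short bodies. Dark pigment means the father contributed. The shocked survivors will be ordinary diploids or possibly tetraploids, so don't keep them as gynogenotes.

Next time, irradiate uncovered, with the sperm in a thin layer of cold Hanks' solution in a watch glass on ice. That limits drying over a short exposure, but keep meltwater out because it activates sperm. Use your usual time and distance, swirl gently, and collect with a fresh tip so that no untreated sperm carries over. If you need a cover, use quartz.

Test a small unshocked batch first, alongside eggs given untreated sperm. At 48 hours, essentially all the UV group should be golden and haploid-looking. If dark embryos persist, check the lamp's output and whether the suspension is too deep or cloudy, then try 1, 1.5 and 2 times your usual exposure. Choose the lowest dose that eliminates dark pigment while still fertilizing well.

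Go back to your usual shock time, since two minutes can affect yield and survival. It's an easy slip, and your control caught it.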